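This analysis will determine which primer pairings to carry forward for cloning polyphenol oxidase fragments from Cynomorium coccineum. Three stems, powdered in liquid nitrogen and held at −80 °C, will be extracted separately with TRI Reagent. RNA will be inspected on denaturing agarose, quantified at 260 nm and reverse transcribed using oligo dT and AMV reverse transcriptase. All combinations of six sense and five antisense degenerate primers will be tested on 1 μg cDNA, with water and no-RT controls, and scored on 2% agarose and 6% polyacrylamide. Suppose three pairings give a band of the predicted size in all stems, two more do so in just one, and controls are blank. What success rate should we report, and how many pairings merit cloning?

Let's imagine that we clone from this screen and later find we chose badly, despite blank controls. Those controls tell us that reagent contamination and genomic DNA aren't producing the bands, but they can't tell us whether an empty lane had usable template.

So we work back to extraction and reverse transcription. Cynomorium is rich in phenolics, which can follow RNA through TRI Reagent, inflate A260 and inhibit the enzymes. Could poor cDNA have made an expressed gene look absent? For that to overturn the screen, at least one preparation would have to be largely unamplifiable. Yet the same three pairings work in every stem, so each gave usable cDNA, and the RNA gel checks separately for gross degradation. Modest differences in quality could explain why two marginal pairings work only once, particularly if both work in the same stem. That leaves our best three unchanged, and we simply avoid reading blank lanes as absent expression.

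The other thing our controls can't see is the identity of a band. Degenerate primers can amplify unrelated transcripts, and a wrong product can be reproducible. Still, a product of the predicted size in three independent extracts is a good candidate, and all three pairings would have to mislead us for the cloning to yield nothing. That seems unlikely with primers aimed at conserved regions, and sequencing the clones will settle it.

Now we count. Six sense primers times five antisense primers gives 30 pairings, so we report a reproducible success rate of 3 out of 30, or 10%. We can add that 5 out of 30, about 17%, gave the predicted band in at least one stem. Three pairings merit cloning, with the other two held in reserve, and we call the products candidate polyphenol oxidase fragments until we have their sequences.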